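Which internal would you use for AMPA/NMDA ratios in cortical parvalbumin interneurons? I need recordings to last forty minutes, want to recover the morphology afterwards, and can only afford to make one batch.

I'd use caesium methanesulfonate with biocytin. In mM, mix 120 CsMeSO3, 8 NaCl, 10 HEPES, 0.3 EGTA, 4 MgATP, 0.3 NaGTP, 10 phosphocreatine, 5 QX-314 chloride and 0.1 spermine, plus 0.2% biocytin. Adjust to pH 7.3 with CsOH and about 290 mOsm, then freeze single-day aliquots, ideally at −80 °C.

Spermine preserves the rectification of these cells' calcium-permeable AMPA receptors, so measure AMPA at −70 mV. Measure NMDA at +40 mV, 50 ms after stimulation, with inhibition blocked, averaging generously because it is small.

Potassium gluconate without QX-314 is better only if you must identify cells by fast spiking. It clamps poorly at +40 mV, so use a reporter if possible.

Afterwards, withdraw slowly to reseal the soma and fix overnight in 4% paraformaldehyde.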